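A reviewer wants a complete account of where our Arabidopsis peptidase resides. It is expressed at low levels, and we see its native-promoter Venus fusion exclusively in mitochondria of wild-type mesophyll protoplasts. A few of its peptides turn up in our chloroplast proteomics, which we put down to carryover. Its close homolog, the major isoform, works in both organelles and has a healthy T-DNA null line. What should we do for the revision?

Use that null line, because those peptides may be genuine. An abundant, redundant isoform can keep a minor isoform's second location from showing, even under sensitive imaging.

Verify the line, then transfect it and wild type in parallel with your unchanged Venus construct. Include a strong-promoter version in wild type as a secondary check. The next day, compare chloroplast Venus against untransfected controls at matched settings. Signal in both added conditions supports chloroplast targeting, while overexpression alone is weaker evidence. Tell the reviewer which background and promoter revealed each site.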